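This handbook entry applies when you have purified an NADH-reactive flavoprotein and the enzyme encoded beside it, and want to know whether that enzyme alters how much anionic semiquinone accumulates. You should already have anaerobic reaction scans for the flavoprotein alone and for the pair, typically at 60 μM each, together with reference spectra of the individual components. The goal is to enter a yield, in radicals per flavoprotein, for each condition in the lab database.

1. Make a semiquinone stock by adding dithionite anaerobically until the 377 nm peak stops growing. Preformed radical lets you examine binding separately from formation.

2. Add partner at working concentration, without extra reductant, and overlay the dilution-corrected sum of the individual spectra. Binding can weaken absorbance while boosting yield, so fits using individual references may undercount radical and misrepresent the partner.

3. Time any drop by stopped flow, and check the mixture by electron paramagnetic resonance (EPR). A fast drop with neither spin loss nor partner reduction indicates an optical effect. Assume no standard correction, because the evidence covers a single protein pair.

4. Plot EPR double integrals for frozen 5–80 μM semiquinone standards at fixed, nonsaturating settings. Use an independent spin standard if conversion is incomplete, since this curve assumes one radical per protein.

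5. Quantify matched frozen endpoints with and without partner at those settings. This is the decisive step, because spin counts do not depend on absorbance. Run resting protein too, as it may carry a signal.

6. Enter EPR radical concentration divided by flavoprotein concentration. Do not infer rates, which endpoints cannot supply.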